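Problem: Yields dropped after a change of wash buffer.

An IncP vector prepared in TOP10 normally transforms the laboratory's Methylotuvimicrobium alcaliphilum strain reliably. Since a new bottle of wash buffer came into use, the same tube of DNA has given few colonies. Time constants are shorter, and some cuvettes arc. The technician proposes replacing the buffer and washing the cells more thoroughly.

Adjusting washes and pulses is the standard remedy, but it cannot rescue plasmid from hosts lacking Dcm or both Dam and Dcm, which may not transform this species at all. That limitation does not apply here, because TOP10 supplies both methylation marks. Competition from the native plasmid, which may hinder IncP vectors even in conjugation, would not explain arcing.

Proceed as proposed, since the symptoms indicate excess salt. Make fresh low-conductivity buffer, wash thoroughly, and pulse the same DNA beside a no-DNA control. Check that time constants and colony yields recover.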